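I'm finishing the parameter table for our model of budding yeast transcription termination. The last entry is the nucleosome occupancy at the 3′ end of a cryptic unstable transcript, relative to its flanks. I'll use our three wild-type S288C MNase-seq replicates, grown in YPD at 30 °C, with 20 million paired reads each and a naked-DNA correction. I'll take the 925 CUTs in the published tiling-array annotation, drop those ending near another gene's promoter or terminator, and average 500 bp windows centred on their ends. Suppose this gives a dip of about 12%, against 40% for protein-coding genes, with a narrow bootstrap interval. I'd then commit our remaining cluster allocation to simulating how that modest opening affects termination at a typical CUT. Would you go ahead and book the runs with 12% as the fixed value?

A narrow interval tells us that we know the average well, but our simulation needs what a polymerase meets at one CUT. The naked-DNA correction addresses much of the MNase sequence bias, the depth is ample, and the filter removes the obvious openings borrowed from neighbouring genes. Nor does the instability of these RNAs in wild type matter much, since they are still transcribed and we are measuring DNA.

Suppose, though, that some of the 925 aren't unstable at all. Their openings would be their own, so our filter would leave them in. We know that stable transcripts can have deep ones, because coding genes give 40%. Each tenth of our list that behaved that way would contribute four percentage points to the average, a third of the whole signal. A number as small as 12% is therefore very sensitive to who gets counted.

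The arithmetic can't tell us whether such entries exist. That took an experiment to find out: around a fifth aren't confirmed as accumulating without Rrp6, and most of the dip comes from them. Among confirmed CUTs, no clear opening appears at the 3′ end. This rests on a small body of averaged profiles, and variable termination might still hide some depletion.

So I wouldn't book yet. Let's use replicated, strand-specific RNA-seq from matching wild-type and rrp6Δ cells to pick out entries stabilised by about twofold or more, setting aside those with too few reads to call. We can then average our existing windows separately for the entries that pass and those that fail. We book the runs with the value from those that pass, even if it is close to zero.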